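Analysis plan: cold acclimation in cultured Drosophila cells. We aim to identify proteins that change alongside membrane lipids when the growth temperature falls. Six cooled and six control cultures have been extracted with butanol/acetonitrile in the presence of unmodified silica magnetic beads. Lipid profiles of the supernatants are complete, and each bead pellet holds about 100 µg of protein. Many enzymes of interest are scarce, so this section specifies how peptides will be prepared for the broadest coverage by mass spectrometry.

Digest the pellets with heat-stable rapid trypsin in its buffer, at 1:10 enzyme:protein, shaking for 40 minutes at 60 °C. We expect roughly a quarter more proteins than standard trypsin would yield overnight at room temperature, possibly because heat makes the aggregates accessible.

Support for this choice is narrow and may not extend to insect cells. We will therefore first run both digests on spare material, with four equal-input replicates each. Identifications, sequence coverage and reproducibility will decide. Missed cleavages will be secondary, since they ignore unreleased protein and can favor the shallower digest.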